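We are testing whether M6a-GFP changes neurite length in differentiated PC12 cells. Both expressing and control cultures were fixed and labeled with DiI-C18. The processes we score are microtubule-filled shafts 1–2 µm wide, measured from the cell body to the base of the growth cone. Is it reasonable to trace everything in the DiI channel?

Yes, go ahead with DiI. It becomes a concern when the objects measured are induced membrane tubules about 100–200 nm wide, which it can fill poorly and which fixation may destroy. Those call for tracing the protein's tag against a matched membrane control and checking live cells. Your shafts are roughly ten times wider, and your endpoint excludes any fine extensions beyond them. Trace coded images with the same endpoint rule in both groups, and compare neurite lengths across independent cultures as usual.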